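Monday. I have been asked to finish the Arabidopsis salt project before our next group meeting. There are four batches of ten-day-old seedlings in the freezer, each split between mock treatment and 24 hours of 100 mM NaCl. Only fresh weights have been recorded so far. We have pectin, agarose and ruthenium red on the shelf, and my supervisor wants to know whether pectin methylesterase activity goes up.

The natural first move is to compare mock and salt extracts on one plate. But if salt just stimulates existing enzyme, as seems likely, I would lose that stimulus during extraction and see matching halos.

So I need the salt in the gel. I'll extract with 500 mM KCl to keep NaCl out, then load identical aliquots on gels supplemented with water or 100 mM NaCl.

Bigger halos would only show what the enzyme can do. I'll therefore save tissue for 2F4 antibody blots, to see whether the treated seedlings' pectin actually lost methyl esters.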